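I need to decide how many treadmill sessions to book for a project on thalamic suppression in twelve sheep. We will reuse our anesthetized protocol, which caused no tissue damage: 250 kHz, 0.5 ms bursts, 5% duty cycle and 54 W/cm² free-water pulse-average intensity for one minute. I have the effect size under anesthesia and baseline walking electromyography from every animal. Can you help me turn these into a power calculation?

Establish the intensity each sheep accepts while awake, and base the power calculation on the effect at that intensity. Most may toss their heads or move abruptly at a setting that was uneventful under anesthesia. Your current effect size therefore describes a dose you probably cannot use.

1. Convert your setting to an in situ value. Sheep skull transmits about 0.26 of the intensity at 250 kHz, so 54 becomes 14 W/cm². Multiplying by the duty cycle gives a temporal average of 0.7 W/cm². Even that can provoke reactions, possibly through scalp sensation.
2. Give each awake animal a test of about ten seconds. After any reaction, turn the output down and test again until there is none. Budget for about 5 W/cm² in situ, roughly a third of the original, with an occasional animal near a tenth.
3. Write down each final value and apply it to that animal's off-target sessions as well.
4. Run a pilot with on-target, off-target and no-ultrasound sessions in random order. Film them so you can exclude unrelated movement.
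5. Average rectified electromyography from both sides in 30-second segments, and compute 100 × (segment − baseline) / baseline. Look for a contralateral decrease that is missing from controls and recovers within about two minutes. For the thalamus, anticipate only around 3%.
6. Calculate each animal's on-target minus control difference. For 80% power at a two-sided 5% level, you need approximately 8 × (s/d)² + 2 animals, where d is the expected difference and s is its standard deviation across animals. Extra sessions shrink only the within-animal part of s, so check whether any practical number makes twelve sheep sufficient.

The expected dose and effect come from sparse evidence. Confirm both in your pilot before booking, and do not assume that animals on different intensities respond equally.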